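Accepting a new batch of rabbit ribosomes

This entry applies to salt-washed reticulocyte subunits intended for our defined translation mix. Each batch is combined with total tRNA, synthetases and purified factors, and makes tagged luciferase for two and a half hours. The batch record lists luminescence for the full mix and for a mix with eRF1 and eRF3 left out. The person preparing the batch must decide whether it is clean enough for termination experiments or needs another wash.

Never reject a batch on luminescence alone. Clean ribosomes may give almost full light without release factors, probably because they eventually misread the stop and finish a longer, working enzyme.

1. **Predict the product sizes.** Use the N-terminally tagged reporter, which keeps its tag however far translation runs. Add 0.11 kDa for each codon to the next in-frame stop and to the transcript end, and choose a gel that distinguishes them.

2. **Take light and Western samples from the same tubes.** Include a mix lacking eEF2, which shows true loss of synthesis.

3. **Record light on a linear scale.** The values may be close. Resolving a small gap requires about 16 × (pilot standard deviation / gap)² independent reactions per condition, for 80% power at the 5% level.

4. **Examine the full lane for heavier products.** Their appearance on omitting the factors is the main evidence of dependence, even alongside normal-sized protein. Several weak bands can mimic poor yield, so scale up when necessary. Remove tagged elongation factor if it crowds the gel.

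5. **Digest a sample with RNase A.** Extended protein keeps its shift, whereas peptidyl-tRNA loses it. Neutral-pH gels preserve the tRNA linkage, and a known stalling construct proves you can detect it.

6. **Measure carryover directly.** Blot one reaction's worth of subunits, and of every other cell-derived component, for both factors. Run standards down to one fiftieth of the working dose so that a blank lane is meaningful. Base the decision to rewash on this blot.

7. **Repeat with an unrelated protein.** This excludes a quirk of luciferase. An ordinary stop must give shifted products before this batch supports any claim of factor independence.

These expectations derive from a single human system at 6 mM total magnesium, which may encourage miscoding, and experience elsewhere is mixed. Establish the pattern with a trusted rabbit batch first, noting magnesium and incubation time.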